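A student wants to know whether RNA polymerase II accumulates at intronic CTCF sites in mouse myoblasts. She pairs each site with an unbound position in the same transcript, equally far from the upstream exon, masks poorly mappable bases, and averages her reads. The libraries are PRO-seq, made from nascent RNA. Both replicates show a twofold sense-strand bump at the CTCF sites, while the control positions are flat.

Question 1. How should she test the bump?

She should go ahead with the direct comparison of CTCF sites and their paired controls. For each position, she counts sense-strand reads in a central window and in two flanks of the same combined width. She sums across sites, divides the center-to-flank ratio at CTCF sites by that at controls, and resamples whole genes to obtain a confidence interval.

Question 2. A classmate suggests dividing by input chromatin first. Is that needed?

No. That advice belongs to ChIP-seq, where distinctive chromatin can yield two to three times more DNA before any antibody is added. Her reads come from nascent RNA, so recovery of sheared chromatin plays no part in them. Dividing by input would introduce a bias that her measurement does not have.

Question 3. What can she conclude if the interval lies above one?

She can report a local excess of engaged polymerase, consistent with pausing, after the usual check that a few loci or unannotated transcription starts do not dominate. The average does not imply pausing at every site.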